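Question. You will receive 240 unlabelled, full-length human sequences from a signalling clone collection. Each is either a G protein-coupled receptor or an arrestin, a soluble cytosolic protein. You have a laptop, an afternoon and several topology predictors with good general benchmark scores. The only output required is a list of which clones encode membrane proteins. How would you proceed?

Model answer. General performance is being applied to a narrow class, where imported expectations can mislead. Thus a seemingly low gene-delivery dose can cause far too many vascular lesions in newborn mice, whose vessels may be particularly sensitive.

Among related receptors, a predictor can repeat one mistake until about half the counts are wrong. This varies between labs, so exact counting requires trying several tools on known family members.

To matter here, though, an error must move a protein between categories. A receptor assigned six or eight helices is still plainly different from an arrestin, which has none. I would run one standard predictor and list the sequences with multiple transmembrane helices.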